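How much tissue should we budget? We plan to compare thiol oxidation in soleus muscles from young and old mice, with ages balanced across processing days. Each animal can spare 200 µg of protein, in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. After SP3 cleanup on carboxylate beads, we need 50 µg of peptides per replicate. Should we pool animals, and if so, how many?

Batch effects would be most people's first concern, but balancing ages across days keeps those out of your comparison.

The pooling decision rests on a recovery estimate, and it is easy to base that on the wrong state of the material. What keeps a molecule dissolved when it is folded and in water may count for little after denaturation and a change of solvent.

You might reason that SDS-coated proteins repel carboxylate, that some native proteins tolerate ethanol, and that protocols ask for pH 7 or above, and so budget for losing most of the sample. Yet ethanol probably loosens the SDS and deposits protein as aggregates, while concentrated MES shields the charges. Your estimate of binding loss would be severalfold too large, and you would pool away independent replicates or use more mice than necessary.

Muscle lysate binds well at pH 6.0, and N-ethylmaleimide at your concentration is compatible. Allow for about 90% capture. Washing, digestion and elution take their own share, so final peptide yield may be near half the input. That still gives about 100 µg per mouse, twice what you need.

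Confirm this on one spare lysate, with its DNA sheared. Add 40 µl of beads at 50 µg/µl to 200 µg in 200 µl, bind with 400 µl of absolute ethanol, and wash twice with 80% ethanol. Check the supernatant by gel and assay the peptides separately. Plan on one animal per replicate, with the lysate going onto the beads at its original pH.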